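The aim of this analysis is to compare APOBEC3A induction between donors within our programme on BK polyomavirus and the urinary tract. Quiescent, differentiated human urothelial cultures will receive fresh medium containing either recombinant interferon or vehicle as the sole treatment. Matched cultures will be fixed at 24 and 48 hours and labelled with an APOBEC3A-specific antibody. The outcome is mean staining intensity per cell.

Fixation at about three weeks is needed when intact urothelium is infected with BK virus, because APOBEC3 appears only as infection reaches the stage of cell extrusion. These cultures receive interferon directly, so there is no infection to wait for, and the 24 and 48 hour collections stand. We will image randomly chosen fields at constant settings, subtract background and average over all epithelial cells. After confirming that the positive staining control worked, we will report treated minus vehicle intensity for each donor at each time.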